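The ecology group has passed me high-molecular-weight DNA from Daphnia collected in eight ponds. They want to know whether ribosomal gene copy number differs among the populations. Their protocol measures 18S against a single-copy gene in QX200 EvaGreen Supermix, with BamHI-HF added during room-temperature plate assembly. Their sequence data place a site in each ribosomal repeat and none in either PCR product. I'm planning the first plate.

Having a site doesn't guarantee a cut. At room temperature this supermix may leave BamHI-HF almost idle, and a whole ribosomal array would then register once, hiding differences between ponds. Since this behaviour is only lightly documented, I'll look for myself. Two 22 µL supermix reactions, each holding 140 ng of DNA and 5.5 U, will sit for 15 minutes, one at ambient temperature and one at 37 °C. On agarose, the usable condition should resemble a standard-buffer digest and lose the uncut control's large band. I'll apply it before partitioning and cross-check one pond using predigested DNA.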